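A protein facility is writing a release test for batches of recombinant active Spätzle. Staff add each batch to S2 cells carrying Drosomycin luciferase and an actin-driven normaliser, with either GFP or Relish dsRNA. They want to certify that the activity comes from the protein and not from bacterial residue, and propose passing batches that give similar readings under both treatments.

Light output depends on both the incoming signal and the promoter's transcription factors. Spätzle signals through MyD88, but Drosomycin induction can need Relish alongside Dorsal, so clean batches could fail. Distinguishing the inputs therefore requires upstream knockdowns.

Calculate 100 × R(knockdown) / R(induced GFP), where R is reporter over normaliser. Require MyD88 silencing to remove most induction and Imd silencing to spare it. Verify that the Imd dsRNA blocks Attacin A induction by heat-killed E. coli. Findings vary between laboratories, so first calibrate all three knockdowns with a trusted protein batch.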